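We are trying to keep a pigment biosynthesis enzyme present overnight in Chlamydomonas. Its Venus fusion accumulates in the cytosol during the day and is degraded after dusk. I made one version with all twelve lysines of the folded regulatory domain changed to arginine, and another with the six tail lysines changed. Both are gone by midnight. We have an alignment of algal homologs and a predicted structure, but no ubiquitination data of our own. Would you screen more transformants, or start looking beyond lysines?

I would build smaller mutants first. Twelve replacements in one fold can cancel the protection that one would give alone, and every further transformant would inherit that flaw. Neither the mechanism nor the frequency of this is established, so treat it as something to test.

1. Search public data for ubiquitination of your enzyme under any condition. Failing that, favor conserved, exposed lysines, which are weaker leads.
2. Change the best candidates to arginine one by one, and also as a small group that can include tail sites. Keep changes within the regulatory domain minimal. This step matters most.
3. Compare afternoon fluorescence with the wild-type fusion across independent transformants. A variant that is scarce before dusk gives an especially unreliable negative, and a bright one may still conceal an effect.
4. At midnight, record the fraction of fluorescent cells per transformant, distrusting persistence seen in only a few lines.
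5. Divide a successful group into its prime suspect and the remainder. If no single change works, test pairs or triples in case the sites substitute for each other.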